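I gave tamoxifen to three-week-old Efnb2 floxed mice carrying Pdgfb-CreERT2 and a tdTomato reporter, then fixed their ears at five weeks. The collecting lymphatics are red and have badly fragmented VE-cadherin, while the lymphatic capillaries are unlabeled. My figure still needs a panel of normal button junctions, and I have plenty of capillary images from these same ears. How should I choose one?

Most people would pick any unlabeled capillary, since it should still have the gene. However, these capillaries empty into damaged collectors, which can disorganize their buttons within two weeks, without local deletion or any added challenge. Take your normal panel from a tamoxifen-treated, Cre-negative littermate, matching the ear region. Then treat the mutant capillaries as a possible phenotype. Look for irregular, disrupted VE-cadherin, measure button length, spacing and orientation, and compare values per mouse with controls. If they are abnormal, similar defects after pan-lymphatic deletion cannot prove that capillaries themselves need Efnb2.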